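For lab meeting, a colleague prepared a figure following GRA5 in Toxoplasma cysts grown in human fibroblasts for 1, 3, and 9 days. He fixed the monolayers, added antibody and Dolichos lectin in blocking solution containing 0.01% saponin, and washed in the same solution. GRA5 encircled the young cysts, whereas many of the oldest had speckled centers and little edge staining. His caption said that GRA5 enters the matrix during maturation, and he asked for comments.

Most people would first repeat the series with carefully matched buffers and exposures. That would reproduce any artifact, because older cysts are more vulnerable to detergent. Continuous saponin can erase the GRA5 rim from roughly half of mature cysts.

I recommended new coverslips, fixed for 10 minutes in 4% paraformaldehyde and quenched with 0.1 M glycine. One per age should receive 0.01% saponin for just 10 minutes, with no detergent in anything afterward. This preserves mature rims but leaves the day-1 and day-3 walls invisible to the lectin. He therefore needs two more per age, blocked for 30 minutes and stained with either 0.01% saponin or 0.2% Triton X-100 present throughout. Saponin reveals the day-3 wall, while Triton reveals the day-1 wall at the expense of GRA5.

He should identify cysts using transmitted light and a bradyzoite marker, then score the fraction with edge staining in each group. If brief treatment retains the day-9 rims, their earlier loss suggests extraction and the caption should go. The speckles alone cannot demonstrate movement.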